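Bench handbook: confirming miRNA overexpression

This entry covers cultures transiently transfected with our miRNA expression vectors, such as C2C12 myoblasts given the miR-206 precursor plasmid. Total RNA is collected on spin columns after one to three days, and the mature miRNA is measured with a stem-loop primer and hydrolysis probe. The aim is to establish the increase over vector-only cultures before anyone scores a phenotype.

1. **Digest the DNA.** Combine 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor in 20 µL, and hold at 37°C for one hour. Vector passes into the eluate and can mimic mature miRNA despite the probe.
2. **Include a mock aliquot without DNase.** A no-RT well is no substitute, because most DNA-derived signal appears only after reverse transcription.
3. **Stop both reactions.** Add EDTA to 5 mM to limit RNA hydrolysis, heat for 10 minutes at 75°C, and chill.
4. **Requantify and dilute to 2 ng/µL.** Reverse transcribe 5 µL in 15 µL, then amplify. Inputs above about 20 ng can depress values normalized to U6.
5. **Compare the pair.** Using ΔCt = Ct(target) − Ct(reference), inflation is roughly 2^(ΔCt treated − ΔCt mock). Digestion becomes optional for that assay and sample type only if this is one within replicate error.
6. **Run pure vector through both treatments.** This reveals whether the assay detects it and whether digestion succeeded.
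7. **Report overexpression from digested samples**, so that vector is not counted as product.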